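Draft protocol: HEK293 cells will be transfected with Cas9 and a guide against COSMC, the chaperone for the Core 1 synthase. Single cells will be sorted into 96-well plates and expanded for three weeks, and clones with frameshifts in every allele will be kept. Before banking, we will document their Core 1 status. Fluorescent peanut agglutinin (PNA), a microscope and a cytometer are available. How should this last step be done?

Comments: The draft disables one contributor and then judges an end result. Where a second contributor exists, some of that result survives and is easily misread. A lamin mutant that assembles poorly, for example, can still sit at the nuclear rim because its lipid anchor holds it there independently.

Here sequencing establishes that COSMC is broken, but says nothing about other help for the synthase, C1GALT1. With imaging set for bright parental cells, a little surviving product would be missed and the bank mislabelled "Core 1-free".

Complete COSMC knockouts of HEK293 can indeed keep weak PNA staining. This is probably real Core 1, since COSMC2, formerly presumed a pseudogene, appears to be a feeble backup chaperone. Please add these steps.

1. Treat the parent, each clone and a matched C1GALT1 knockout with neuraminidase to uncover Core 1.
2. Measure PNA by flow, including no-lectin and sugar-competition controls.
3. Using the synthase knockout as background, calculate relative binding as (clone − background)/(parent − background).
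4. Label clones with a small excess "Core 1 strongly reduced". If absence is required, also delete COSMC2 and stain again.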